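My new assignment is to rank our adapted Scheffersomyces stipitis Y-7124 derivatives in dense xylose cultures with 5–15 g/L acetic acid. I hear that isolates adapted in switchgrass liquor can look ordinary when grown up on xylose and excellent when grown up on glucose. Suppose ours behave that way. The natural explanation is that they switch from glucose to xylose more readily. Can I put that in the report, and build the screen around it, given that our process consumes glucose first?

No, I can offer it only as a possibility. The effect itself is solid for one liquor-adapted line in defined medium. Glucose preculture costs the parent roughly two-thirds of its xylose uptake rate, while that line keeps most of its own. Better switching would produce this, but so would healthier cells at harvest, and uptake rates won't separate the two.

Nor should I screen only glucose-grown cells. I would overlook strains that excel after xylose, potentially half of the improved ones. Our glucose-first process doesn't rescue the idea, since glucose-grown rank is a weak guide to glucose-rich switchgrass hydrolyzate.

I'll grow each strain and the parent on 150 g/L glucose and separately on 150 g/L xylose for 96 h, noting leftover sugar and ethanol as clues to their condition. Both sets go into 75 g/L xylose at an A620 of 50, with 5, 10 or 15 g/L acid. Each gets its own ranking of mean specific uptake against the parent. I'll report any reversal as a preculture effect, advance both groups of winners, and choose in our hydrolyzate.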